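A DNA pulldown is meant to collect the proteins that work with a transcription factor. The factor sits on immobilised DNA and captures them from an extract. Beyond a certain loading, however, recovery can fall, possibly through crowding or because detached factor intercepts its partners.

Fluorine analysis has a comparable limit. A furnace must be hot enough to form the gallium fluoride that is measured, but further heating inflates interference from phosphate and lets calcium suppress the signal, probably by capturing fluorine. The chemistries differ, yet each has a necessary input that becomes harmful in excess. We ask biofilm users to bear this in mind.

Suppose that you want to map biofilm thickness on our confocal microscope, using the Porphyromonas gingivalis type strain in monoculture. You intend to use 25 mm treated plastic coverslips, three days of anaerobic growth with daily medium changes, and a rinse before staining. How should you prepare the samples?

The unspecified quantity here is how hard to start the process, and the strongest start need not finish best. Starting density matches factor loading or furnace heat, while retained biofilm matches the useful signal. Seeding densely to offset slow growth could fill your booking with empty fields, or make a capable strain seem feeble.

With this organism on bare plastic, more inoculum can mean less biofilm, or none. The cause is unknown, and the evidence is too sparse to set a failure threshold. We recommend seeding washed cells at an A600 of 0.01 in brain heart infusion with hemin and menadione, pre-reduced for at least 48 hours. Renew three-quarters daily and rinse once, gently. Before booking, check a coverslip with crystal violet. If it is bare and the well clear, check viability and anaerobiosis. If it is bare and the well cloudy, test 0.003 before raising the density.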